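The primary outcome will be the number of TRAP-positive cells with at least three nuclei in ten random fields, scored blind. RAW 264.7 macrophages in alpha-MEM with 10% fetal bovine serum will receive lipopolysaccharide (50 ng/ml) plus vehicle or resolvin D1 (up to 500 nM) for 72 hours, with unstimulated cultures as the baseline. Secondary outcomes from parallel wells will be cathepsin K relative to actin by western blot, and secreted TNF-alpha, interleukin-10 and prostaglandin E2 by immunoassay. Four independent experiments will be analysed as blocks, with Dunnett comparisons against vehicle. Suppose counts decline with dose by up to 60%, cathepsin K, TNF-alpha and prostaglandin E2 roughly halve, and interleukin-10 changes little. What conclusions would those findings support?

Resolvin D1 is usually supplied in ethanol, which can itself dampen responses to lipopolysaccharide. From a typical 100 µg/ml stock, 500 nM brings roughly 0.2% ethanol. That could contribute if solvent rose with dose, but with the same final concentration in the vehicle and treated wells, its effect is already in the comparator.

The treatment might also reduce cell number, lowering both secreted mediators and the contacts needed for fusion. Explaining the mediator results this way would require roughly half the cells to be missing. Interleukin-10 should then fall too, provided it is measurably above the assay floor, and cathepsin K relative to actin would not be expected to halve. General toxicity is therefore an unlikely explanation.

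Lipopolysaccharide itself does more than promote osteoclast features. It activates macrophages and can produce multinucleated cells through fusion or failed division, and activated macrophages can express TRAP. In a 72-hour culture without added RANKL, a substantial share of the counted cells may be unable to resorb bone. Cathepsin K supports an osteoclast-like programme without proving function. This limits what the cells can be called, but leaves the treatment comparison intact.

The findings would support the conclusion that resolvin D1 dose-dependently suppresses lipopolysaccharide-induced formation of TRAP-positive, multinucleated, osteoclast-like RAW 264.7 cells, while reducing cathepsin K, TNF-alpha and prostaglandin E2 without an evident rise in interleukin-10. They would not show that the lower mediator levels cause the lower counts, which needs add-back experiments, or that bone resorption is reduced, which needs a pit assay on bone or dentine, preferably with RANKL-primed primary precursors.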